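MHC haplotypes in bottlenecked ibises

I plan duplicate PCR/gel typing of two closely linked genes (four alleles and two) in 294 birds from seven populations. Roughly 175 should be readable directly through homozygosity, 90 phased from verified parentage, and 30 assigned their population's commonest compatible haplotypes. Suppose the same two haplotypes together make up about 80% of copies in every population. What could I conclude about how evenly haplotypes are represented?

I start with 588 chromosome copies, each carrying one of eight possible allele combinations. The first place a copy could go missing is the PCR or gel, where an allele might fail to amplify or migrate with another. Duplicates would not expose a consistent failure. But turning an even distribution into this one would require misreading a large share of copies, and widespread dropout should produce apparent mismatches in the verified families. With so few alleles in a bottlenecked species, I think that unlikely, although my haplotypes remain defined by the variants the gel resolves.

Next, the alleles have to be paired. For about 175 birds, homozygosity at either gene leaves only one pairing. Another 90 are resolved through parentage, and close linkage makes recombination negligible. About 90% of copies therefore reach my tally without a guess.

The last 30 birds worry me more, because choosing the commonest compatible haplotypes favours the very result I am reporting. Rare combinations could be absorbed into common ones here. Still, these birds hold only 60 copies, about 10% of the total. If I had wrongly credited every one to the leading pair, its pooled share would fall from 80% to about 70%, against 25% if all eight were equally frequent. The real error should be much smaller, since common compatible haplotypes usually are the right ones. It could matter more in one small population containing many of those birds, so I would show each population with and without them.

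I would conclude that haplotypes are very unevenly represented, with the same two dominating across all seven populations and the rest sharing about a fifth of copies. That corresponds to an effective number of at most about three haplotypes. I would be more cautious about exact frequencies of the rare ones, and the skew alone would not distinguish founder effects from selection.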